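Seeing a protein linger in frog egg extract, you might call it inherently stable. Yet the cell lysate used to make it can add phosphates beforehand, giving it a head start towards a protected form. Some of the stability comes from the preparation.

Likewise, abundant phenylalanine in a plant extract may never have been in the leaf. Mild acidity during extraction makes it from a precursor, arogenate. In both cases, a preparatory step performs extra chemistry, and the measurement credits the sample with the result.

**Exercise**

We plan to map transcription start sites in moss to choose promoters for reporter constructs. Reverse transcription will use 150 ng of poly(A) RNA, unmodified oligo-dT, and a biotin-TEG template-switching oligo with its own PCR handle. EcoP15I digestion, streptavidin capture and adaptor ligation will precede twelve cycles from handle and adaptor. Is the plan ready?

**Solution**

An active enzyme is being trusted to modify only one kind of molecule, although enzymes act on whatever fits. Reverse transcriptase corresponds to the lysate or the acid, and the primer to the unintended substrate. Possibly the enzyme copies the primer to its exposed end and switches templates there. Whatever the route, plain oligo-dT can yield byproducts containing its own sequence. These consume reads, so weak start sites could be missed.

Make one change: order 5′ biotin-TEG on the oligo-dT too. Its suppression of these byproducts is an empirical finding, thinly documented and unquantified. Use about 1.2 µM of each oligo. The beads will also collect poly(A) ends, but these lack the handle and should not amplify exponentially. Before filtering a pilot run, measure the fraction of reads containing primer sequence in either orientation.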